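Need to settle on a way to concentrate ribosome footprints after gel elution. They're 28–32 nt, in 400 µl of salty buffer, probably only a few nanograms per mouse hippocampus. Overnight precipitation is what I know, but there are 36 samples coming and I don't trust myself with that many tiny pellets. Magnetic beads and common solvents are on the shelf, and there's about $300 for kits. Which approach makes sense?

Use Zymo Oligo Clean & Concentrator columns, which retain RNA this short without pellets. A 50-prep kit should fit your budget.

Filter out gel fragments, then scale the standard ratios to 400 µl of sample, 800 µl of binding buffer and 3.2 ml of ethanol. Load in successive spins, wash and elute in 10 µl of RNase-free water. You will need extra binding buffer, and eluting future slices in 200 µl halves the loading.

First test a few nanograms of a 30-nt RNA, comparing input and eluate on a SYBR Gold gel.

I would skip the beads. DNA this short needs over 50% isopropanol alongside the PEG for even half to bind, and RNA would need its own calibration. My fallback would be precipitation with GlycoBlue, twelve tubes at a time. The blue pellets are much easier to follow.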